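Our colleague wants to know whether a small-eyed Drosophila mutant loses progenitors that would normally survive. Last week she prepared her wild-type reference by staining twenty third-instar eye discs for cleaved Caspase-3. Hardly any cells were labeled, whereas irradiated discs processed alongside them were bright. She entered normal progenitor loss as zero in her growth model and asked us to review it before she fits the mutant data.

The zero is premature. This antibody can detect induced death well yet miss normal death, so the irradiated discs cannot vouch for the baseline. Before fitting, she should stain wild-type siblings with anti-cleaved Dcp-1 at 1:200, locate the furrow with phalloidin and measure the labeled fraction of the eye field anterior to it. Dcp-1 may expose a band of dying progenitors there, though laboratories disagree and she must check her own stock. Even two blank stains would not prove zero loss, and labeled area cannot enter her model as a death rate.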